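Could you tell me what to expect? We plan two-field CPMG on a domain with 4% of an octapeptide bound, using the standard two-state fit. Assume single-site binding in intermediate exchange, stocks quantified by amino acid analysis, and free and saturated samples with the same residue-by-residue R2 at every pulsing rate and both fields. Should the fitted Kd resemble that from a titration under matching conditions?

Most people would first question the peptide concentration, but amino acid analysis takes care of that.

Your fit does impose a relationship instead of estimating it, by giving both states one R2. When such a stipulation is untrue, the fitted quantities soak up the discrepancy. In peptide complexes, exchange among bound conformations can lift bound R2 well above the free value, leaving peaks weak near saturation. The fit responds with too small a population and a Kd that may be tenfold high, although the shifts are right. One then has to fix the population from the titration and release bound R2.

All of that depends on there being an R2 difference to absorb. Your free and saturated samples relax alike under the very conditions you'll use, so the imposed equality is true. Expect the two Kd values to agree within their uncertainties. Go ahead with a common R2, and float the population, exchange rate and shift differences as usual.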